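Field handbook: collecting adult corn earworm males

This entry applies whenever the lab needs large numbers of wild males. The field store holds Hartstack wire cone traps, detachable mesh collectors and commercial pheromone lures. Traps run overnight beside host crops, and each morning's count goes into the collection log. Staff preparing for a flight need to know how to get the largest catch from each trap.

1. Wrap the cone and collector separately in white cheesecloth, because males apparently follow brightness contrast as well as pheromone, and bare wire is inconspicuous. Yellow also works.
2. Leave the entrance and funnel unobstructed so that moths can enter.
3. Change darkened cloth, since dimmer traps tend to catch fewer.
4. Measure the benefit locally, because it ranges unpredictably from modest to severalfold. Run several wrapped and bare pairs with identical lures, exchanging positions nightly.
5. Compare raw counts and each trap's fraction of its pair's nightly total, because moth numbers fluctuate.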